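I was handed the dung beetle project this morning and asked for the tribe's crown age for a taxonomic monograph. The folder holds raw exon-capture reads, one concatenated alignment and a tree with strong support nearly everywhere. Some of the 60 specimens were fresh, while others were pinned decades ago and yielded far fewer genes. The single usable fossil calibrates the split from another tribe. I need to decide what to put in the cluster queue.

I need to rebuild this matrix several ways and date each one. Bootstrapping the inherited file would be quicker, but resampling either sites or genes would preserve whatever its processing did to branch lengths.

The age is roughly fossil age × tribe depth / calibrated split depth. Pinned specimens could distort the numerator, and badly aligned outgroups the denominator, all under excellent branch support. That might move the answer by a third or more. The evidence is slim and comes from plants, so I can't borrow a correction.

I'll reproduce the existing nucleotide alignment and add a codon-aware one. Each gets cutoffs of 15%, 50% and 80% of genes per specimen, keeping the beetles that define both nodes. All six need new branch lengths, smoothing cross-validation and treePL bootstraps with the fossil unchanged.

Where intervals separate, I'll compare depth ratios on shared specimens, altering one step at a time. Then I'll vary the calibration and clock model on my preferred, youngest and oldest versions. The monograph gets every estimate, headed by the sensitivity range.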